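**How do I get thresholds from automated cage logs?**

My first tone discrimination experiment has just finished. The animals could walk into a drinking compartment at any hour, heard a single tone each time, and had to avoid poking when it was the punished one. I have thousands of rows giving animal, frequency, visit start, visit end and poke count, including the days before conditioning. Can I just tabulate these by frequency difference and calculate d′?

**Best answer**

Your cage writes a row whenever an animal walks in, whether it wants water or is just darting about. A dart rarely includes a poke, so on safe tones it looks like a false alarm. Tabulate everything and you will understate d′ and overstate the thresholds.

Start with those preconditioning days. Plot how long safe visits lasted, split by whether there was a poke. Look for a spike of short, pokeless visits beside a broad drinking hump. Put your cutoff at the end of the spike, where pokes are still rare, before computing any scores. It may be a second or a few, but setups differ. Without a spike, don't filter.

Apply that same cutoff to both tones, poke or no poke. Calculate each withholding rate as (pokeless visits + 0.5)/(visits + 1), convert it with the inverse normal, and subtract safe from punished to get d′. Your threshold is where that crosses 1.

Publish the all-visits version alongside it, since an animal bolting from the punished tone gets excluded too. Evidence on how far thresholds shift is thin, so try nearby cutoffs yourself.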